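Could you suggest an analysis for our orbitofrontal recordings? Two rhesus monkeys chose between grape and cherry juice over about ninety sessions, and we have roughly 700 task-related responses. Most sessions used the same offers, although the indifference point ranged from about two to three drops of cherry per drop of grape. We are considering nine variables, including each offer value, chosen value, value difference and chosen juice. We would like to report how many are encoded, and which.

I would match response clusters to your candidates using adjusted mutual information (AMI), but determine the count separately. The AMI maximum tends to undercount. Your value variables are correlated and your indifference points move, which probably merges real clusters, and the chance correction penalises additional variables. You might get two where four are supported, though the evidence is too limited to give a correction factor.

1. Average responses by trial type. Pool sessions with identical trial types and similar relative values, splitting bimodal groups and dropping outliers.
2. Centre responses and candidates, and scale them to unit length. The candidates' dot products are their correlations, and show which might merge.
3. Add each response's mirror image to allow either encoding sign.
4. Run spherical k-means over a range of cluster counts, including odd ones, to get partitions U. Compare the clustering with category-free simulations. Without real clusters, you cannot claim cell classes.
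5. For every candidate subset, assign responses to the nearest signed variable by cosine similarity, giving V.
6. Calculate AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), where MI is mutual information, E[MI] its chance expectation and H entropy. Average over pools, weighted by size.
7. Examine the full grid of cluster and variable counts, and jackknife for stability. Decide in advance whether to exclude two-cluster solutions, which mirroring alone can produce.
8. Set the count by regression, adding variables while each explains at least another 5% of responses. Take the best AMI subset of that size. This step most affects your conclusion.
9. Simulate known variables with your correlations, noise and session variability, and see how many the procedure recovers.

In the paper, give the best subset at every size and say which variables recur across pools. Describe the AMI peak as a conservative count, alongside the regression count.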